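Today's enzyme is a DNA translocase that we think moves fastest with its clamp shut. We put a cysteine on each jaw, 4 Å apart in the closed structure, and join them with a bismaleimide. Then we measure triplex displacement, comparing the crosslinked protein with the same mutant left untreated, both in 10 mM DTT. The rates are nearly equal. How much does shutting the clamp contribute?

Possibly a great deal, because you should expect that untreated mutant to be locked already. Cysteines so close can spontaneously form a disulfide that apparently survives 10 mM DTT. To get an unlocked control, titrate fresh DTT from 0 to 150 mM against both samples and wild type. Bismaleimide links resist reduction, so a loss confined to the untreated mutant points to a disulfide. Compare rates where the untreated-to-crosslinked ratio bottoms out, keeping that DTT present throughout. You may need over 50 mM, but that guidance rests on one helicase, so measure your own threshold.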